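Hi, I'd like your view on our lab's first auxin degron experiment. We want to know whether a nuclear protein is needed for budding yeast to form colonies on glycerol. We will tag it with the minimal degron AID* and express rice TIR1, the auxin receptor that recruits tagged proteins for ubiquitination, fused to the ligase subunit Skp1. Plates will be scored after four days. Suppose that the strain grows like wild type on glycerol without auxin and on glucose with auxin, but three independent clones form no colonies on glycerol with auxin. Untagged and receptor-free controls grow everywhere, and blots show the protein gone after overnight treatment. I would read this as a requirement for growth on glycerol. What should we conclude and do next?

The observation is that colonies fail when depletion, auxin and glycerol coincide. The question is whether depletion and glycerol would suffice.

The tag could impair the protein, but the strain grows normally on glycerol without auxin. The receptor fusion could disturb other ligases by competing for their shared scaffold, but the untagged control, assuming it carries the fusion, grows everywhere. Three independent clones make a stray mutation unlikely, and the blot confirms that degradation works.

Auxin could inhibit respiring cells, but both control strains form colonies on glycerol in its presence. The degron strain also grows on glucose with auxin, so it tolerates the compound even while the protein is being destroyed. Nothing in these results points to drug toxicity, and loss of a function needed on glycerol explains every plate.

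That leaves the speed of depletion, which is unmeasured for this Skp1 fusion. It would matter for an experiment lasting minutes or hours. Here the protein is undetectable after one night and the plates are read on day four. Even if the cells divided normally throughout that first night, they would produce only microscopic clusters. Moreover, any lingering protein would help colonies to form, so a sluggish receptor could conceal a requirement but could not create this one. There is no reason to rebuild the strain.

The supported conclusion is therefore that the protein is required for colony formation on glycerol under these conditions. The work can move on to why, using the existing clones. Plating on ethanol and lactate with auxin will separate a general respiratory defect from one in glycerol metabolism, and oxygen uptake after overnight depletion will test respiration directly. A strain carrying an extra, untagged copy of the gene can go on the same plates as the usual rescue control.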